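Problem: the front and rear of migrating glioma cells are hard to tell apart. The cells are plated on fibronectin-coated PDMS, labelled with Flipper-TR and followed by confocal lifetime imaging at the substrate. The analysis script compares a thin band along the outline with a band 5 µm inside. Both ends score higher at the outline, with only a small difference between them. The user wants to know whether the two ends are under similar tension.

The outer band probably reports adhesion geometry at both ends. On PDMS, as on glass, adhered membrane reads shorter than free membrane, by roughly 0.25 ns. The optical slice includes upturned free membrane at the outline, producing a 1–2 µm rim regardless of actin activity. The inner band is also unsuitable, because 5 µm still lies within a protrusion's gradient.

1. Record the bottom plane over time and another plane about 3 µm higher. Segment the upper plasma membrane to measure your own top-bottom difference.
2. Sort edge sectors into advancing (above +0.2 µm/min), retracting (below −0.2 µm/min) and stationary.
3. Bin lifetime by distance from the outline, reaching at least 10 µm where the cell allows.
4. Repeat after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The point where this profile flattens gives the rim width.
5. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance. Match cell shapes, ideally with micropatterns, since that is where this subtraction has been demonstrated.
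6. Compare slopes and absolute lifetimes beyond the rim. This matters most. If you lack matched controls, leave the outer 2 µm out of every fit.

Advancing sectors should show a long, roughly linear decline. Retracting sectors should drop to a low plateau and average about 0.15–0.3 ns below protrusions. Quiet sectors should show mainly the rim, although that is an inference to check in your movies. Stationary edges that ruffle can retain longer gradients.

To confirm the reading, check that arrest removes the long slope while sparing the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the gradient. Expect shallower slopes if your line migrates slowly. Report nanoseconds unless you have calibrated this cell type, because lipid composition also affects lifetime.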